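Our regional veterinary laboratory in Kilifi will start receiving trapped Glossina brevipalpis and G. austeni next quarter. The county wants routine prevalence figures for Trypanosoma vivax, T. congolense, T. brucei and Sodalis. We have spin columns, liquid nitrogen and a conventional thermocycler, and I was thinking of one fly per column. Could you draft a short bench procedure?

Load only the head plus proboscis, which detects all four organisms. Experience at the bench is that swallowed trypanosomes register for up to eight days in abdomens and roughly one in heads, so whole flies may overstate infection.

1. Log site, species, sex, wing fray and visible blood. Refrigerate at 4 °C in 95% ethanol.
2. Decapitate with a new blade and dish each time, archiving abdomens. Bleach forceps between specimens (10%, over three minutes) and rinse.
3. Crush heads after freezing in liquid nitrogen, then column-purify into 60 µL.
4. For ITS1, use 20–200 ng in 10 µL, 35 cycles and 58 °C annealing. Read approximately 250 bp as T. vivax, 480 bp as T. brucei and 600–700 bp as T. congolense. Sequence representative bands and test negatives with tsetse primers.
5. For Sodalis, amplify the haemolysin gene for 30 cycles, annealing at 54 °C. Compare some abdomens, adding abdomens or qPCR if heads miss it.

On county reports, write "DNA detected in head and proboscis" wherever you would have written "infected".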